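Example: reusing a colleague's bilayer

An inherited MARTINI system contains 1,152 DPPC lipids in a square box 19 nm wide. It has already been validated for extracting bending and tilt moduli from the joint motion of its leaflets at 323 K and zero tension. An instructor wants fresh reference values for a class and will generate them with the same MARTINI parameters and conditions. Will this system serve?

It will. An inherited box can become too small when a new force field lowers qd, the wavevector above which the leaflets stop moving together. Moving DPPC to CHARMM36 lowers it by about a quarter. Here the model is unchanged, so qd stays near 1.1 nm⁻¹, and five distinct magnitudes lie below 0.9qd, enough for three parameters.

Keep the box and fit the height cross-spectrum C over that range as usual, using L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], with L = 19 nm and both moduli and qd free.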